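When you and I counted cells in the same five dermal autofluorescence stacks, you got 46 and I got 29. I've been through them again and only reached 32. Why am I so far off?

You may not be far off at all. I can't see that earlier count or the stacks here, but my 46 shouldn't be treated as the reference. AI counts of faint cells are unreliable, and your 29 and 32 agree reasonably well, so I'd suspect my number first, although you could be missing the same cells each time.

These are the likely sources of the gap, in order:

- I may have counted cells more than once. A 10 µm cell spans about five slices at 2 µm spacing, so marks at the same position in neighboring planes should be merged.
- I may have included other structures. Elastic fibers seen end on, capillary loops and the tips of rete ridges can all resemble dermal cells. As you scroll, a cell appears and disappears, whereas fibers and vessels continue and ridges join the epidermis.
- We may have used different rules. The gap is only about three cells per stack, which border cells or a different depth range could explain.
- You may be passing over dim cells, especially deep down or beside bright fibers. Adjusting contrast by depth and averaging two or three adjacent slices will help reveal them.

The quickest test is to compare marks in the stack where we differ most. If I gave you coordinates, load them alongside yours in Fiji and inspect only the disputed objects in orthogonal views, with SHG if you have it. If I gave only a total, or the coordinates land on nothing, discard my 46.

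For the next count, write down a size range, a depth range and a border rule, and require each cell to appear in at least two consecutive slices. Then have a colleague mark the same stacks without seeing either result. If you agree within roughly 10 to 15%, mostly on the same objects, keep your method and carry on.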